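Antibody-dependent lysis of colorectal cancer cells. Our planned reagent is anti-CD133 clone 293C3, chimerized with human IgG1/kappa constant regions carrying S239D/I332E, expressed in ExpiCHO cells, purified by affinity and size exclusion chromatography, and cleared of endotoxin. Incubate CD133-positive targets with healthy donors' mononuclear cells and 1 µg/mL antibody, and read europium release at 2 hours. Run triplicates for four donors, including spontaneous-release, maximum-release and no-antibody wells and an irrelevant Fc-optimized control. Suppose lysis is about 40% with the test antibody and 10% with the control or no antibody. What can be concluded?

An antibody recognises its antigen through the variable domains and recruits effector cells through the Fc region. Chimerization retains the mouse variable domains, while S239D and I332E lie in the CH2 domain, far from the binding site, and increase affinity for CD16a on natural killer (NK) cells. When these cells engage a coated target, they perforate its membrane and release the loaded label, which is measured as europium fluorescence. Specific lysis is experimental minus spontaneous release, divided by maximum minus spontaneous release.

Could the engineering have cost 293C3 its recognition of CD133? Exchanging constant regions occasionally shifts affinity modestly, but it rarely changes specificity when both variable domains are intact. Loss of binding would also push lysis down towards the control value. To explain the observed increase, the antibody would have had to acquire a different target on these same cells, which is very unlikely. The result itself shows that enough antibody binds to trigger killing.

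The controls account for the other contributions. The 10% lysis without antibody represents natural cytotoxicity by the donors' cells. The irrelevant Fc-optimized antibody adds nothing to this, so an enhanced Fc alone is insufficient. Size exclusion and endotoxin removal make activation by aggregates or contaminants unlikely, and two hours is a suitable interval for NK killing through preformed granules.

The conclusion is that the engineered 293C3 mediates antigen-directed, antibody-dependent cellular cytotoxicity against these CD133-positive cells, raising lysis by about 30 percentage points, or fourfold, at 1 µg/mL. NK cells are the probable main effectors. Average the triplicates and report the paired difference for each of the four donors, along with the effector-to-target ratio. Expect its size to vary with each donor's NK frequency and CD16a genotype.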